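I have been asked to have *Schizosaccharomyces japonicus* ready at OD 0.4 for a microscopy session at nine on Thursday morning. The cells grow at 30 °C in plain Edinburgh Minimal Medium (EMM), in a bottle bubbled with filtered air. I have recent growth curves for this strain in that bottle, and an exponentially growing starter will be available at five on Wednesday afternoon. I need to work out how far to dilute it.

First, can I trust the existing curves? With this species, EMM becomes uncertain when oxygen is excluded. The cells manage without added sterols and can grow about as fast as in air at 37 °C, but laboratories get different outcomes and the reason is unknown. For an anoxic job, I would check the medium myself after an anoxic preculture.

This bottle is bubbled with air, though, just as it was when the curves were recorded. I can keep EMM and do the ordinary calculation.

I'll take μ, per hour, from the linear part of ln(OD) against time. An exponential starter going into identical, prewarmed medium should have little lag. With sixteen hours available, my starting OD is therefore 0.4 × exp(−16μ). The starter volume is that OD multiplied by the final volume and divided by the starter's OD. If it is too small to pipette accurately, I'll make an intermediate dilution.

On Thursday I'll read the OD at eight, as I would before any imaging session.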